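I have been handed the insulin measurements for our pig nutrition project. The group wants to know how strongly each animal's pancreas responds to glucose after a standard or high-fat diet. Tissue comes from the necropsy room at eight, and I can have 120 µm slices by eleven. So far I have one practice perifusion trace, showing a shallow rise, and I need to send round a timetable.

The usual timetable would have me perifuse that afternoon, but I might then be measuring the stress of slicing along with the diet. In human slices, cutting temporarily weakens the glucose response, and preincubation plus washout does not seem to bring it back. That evidence is slim, and applying it to pigs is my own extrapolation, so I should check first.

I will alternate consecutive slices between an afternoon run and a run after about 24 hours of culture. The resting slices need plenty of oxygen, or I will simply add hypoxic injury. That means coated gas-permeable dishes at 30 °C, three slices at most in 1 mL, and fresh medium with protease inhibitors every 8–12 hours.

Both sets will get identical washes, glucose steps and KCl. I will divide each fraction by mean basal insulin, compare curve areas within each pig and inspect raw secretion for leakage. If resting improves the response, both diet groups get next-day assays. I cannot rescale my practice trace, because there is no established correction.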